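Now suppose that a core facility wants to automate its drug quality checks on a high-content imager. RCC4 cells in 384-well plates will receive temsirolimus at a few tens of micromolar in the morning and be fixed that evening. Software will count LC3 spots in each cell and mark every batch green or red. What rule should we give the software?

If we program green for more spots, we risk failing active batches. Temsirolimus at 40 µM reduces LC3 puncta in these cells at 9 hours, and a camera will see that fall just as your eye would. So let a trusted batch set the direction and limits, over at least three runs at our dose and time without chloroquine. Blot companion cultures, also without chloroquine. We give a green mark when the change in spots lies within those limits, even if downward, and phospho-S6 is lost with total S6 unchanged.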